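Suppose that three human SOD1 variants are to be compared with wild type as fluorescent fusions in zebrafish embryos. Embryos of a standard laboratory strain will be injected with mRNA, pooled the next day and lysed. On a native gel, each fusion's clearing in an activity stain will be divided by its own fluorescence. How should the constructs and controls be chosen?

Injection volumes will vary, but dividing by fluorescence already allows for the amount of fusion made. The less obvious weakness is that distance travelled must identify one member of a mixture of related molecules. Relatives that travel equally far merge into an overestimate of the intended one. On a sucrose gradient, for example, dense clusters of synuclein protein can settle with its fibrils and be tallied as fibrils.

The embryos contain zebrafish SOD1, which is active and unlabelled. If it runs with a fusion, an impaired variant could appear functional.

There is a precedent in mouse cells, whose SOD1 sits too near SOD1-EGFP on 7.5% Tris-glycine gels to permit accurate densitometry. SOD1-tdTomato separates there, making it the sensible first choice, with EGFP kept for imaging and denaturing blots. Whether it separates from the fish enzyme needs testing. Run uninjected embryos and embryos expressing inactive G85R-tdTomato beside the wild-type fusion, and overlay the scan and stain. If either control clears at a fusion position, alter the gel percentage or run length before comparing variants.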